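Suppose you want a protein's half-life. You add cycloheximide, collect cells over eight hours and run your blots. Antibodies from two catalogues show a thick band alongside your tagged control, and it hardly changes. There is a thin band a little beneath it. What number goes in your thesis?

Most people would fit the thick band and call the protein stable. But whose stability is that? Antibodies raised against overlapping sequences can share an off-target, and a tag can slow your control unexpectedly, parking it beside that impostor. Your protein might be the thin band. So, before fitting, verify a knockdown and examine each band at equal loading, adding an antibody to an unrelated region. Run untagged protein for position. Fit only the band that drops with every antibody and matches that position, whichever it proves to be.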